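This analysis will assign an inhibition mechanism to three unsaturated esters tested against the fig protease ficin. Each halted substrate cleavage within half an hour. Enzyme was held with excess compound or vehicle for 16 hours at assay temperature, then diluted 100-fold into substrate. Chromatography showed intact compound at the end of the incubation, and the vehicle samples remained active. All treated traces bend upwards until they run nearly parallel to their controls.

Returning activity can mislead when a mild electrophile is diluted after only an hour or so, before a permanent bond has had time to form. These samples had 16 hours with intact compound and equally aged controls, so the standard analysis applies without further incubations.

We will fit P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, where P is product, t is time, vᵢ and vₛ are the initial and final rates, and k is the recovery rate constant. Compounds whose vₛ approaches the control rate will be reported as reversible over the 16 hours tested.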